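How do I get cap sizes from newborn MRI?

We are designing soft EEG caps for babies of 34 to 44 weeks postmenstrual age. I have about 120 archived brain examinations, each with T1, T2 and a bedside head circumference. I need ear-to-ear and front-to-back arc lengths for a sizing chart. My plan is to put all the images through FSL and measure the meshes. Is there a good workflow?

Accepted answer: Your arcs will inherit every false bump in the mesh, so build it from a thresholded T1. Betsurf with T2 added can be about twice as far off as Betsurf without it, across your entire size range. Even its T1-only mode tends to produce larger local mistakes than thresholding, despite similar averages.

First weed out truncated scalps, possibly half your archive, along with heads distorted by motion or swelling. Pick the intensity that maximises w0 × w1 × (m0 − m1)², where the ws are the proportions of darker and brighter voxels and the ms are their means. Fill holes in each of the three slice directions, then mesh the single-voxel outline.

This has not been widely verified across scanners. Hand-trace three or so heads in four age bands, and score thresholding and T1-only Betsurf by nearest-boundary distance in each direction. With comparable means, go by the 95th percentile and maximum.

Now measure your arcs and group them by circumference. Check against the bedside values first, because even a well-correlated model could make every cap too small.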